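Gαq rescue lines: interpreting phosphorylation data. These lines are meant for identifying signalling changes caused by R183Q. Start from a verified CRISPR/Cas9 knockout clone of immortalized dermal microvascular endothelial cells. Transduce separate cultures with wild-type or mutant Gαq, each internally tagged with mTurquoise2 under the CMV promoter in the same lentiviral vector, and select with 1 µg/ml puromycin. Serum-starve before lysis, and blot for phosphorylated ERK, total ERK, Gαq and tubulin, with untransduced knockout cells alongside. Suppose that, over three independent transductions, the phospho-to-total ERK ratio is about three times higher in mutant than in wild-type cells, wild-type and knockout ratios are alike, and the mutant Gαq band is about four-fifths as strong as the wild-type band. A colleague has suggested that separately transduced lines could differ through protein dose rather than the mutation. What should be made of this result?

Let's start with what dose would have to do. To explain higher ERK phosphorylation simply, the mutant would need to be more abundant, yet we have about 20% less. Going from no Gαq to the full wild-type amount also leaves the ratio unchanged. We would need a bizarre response that triples at four-fifths of that amount and then vanishes, across three transductions.

Next we can ask what the handling does. Puromycin and lentivirus can stress cells, but wild-type cells experience both and still resemble untransduced knockouts. Starvation removes receptor agonists, so quiet wild-type Gαq is expected, while a mutant that hydrolyses GTP poorly keeps signalling.

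Could mTurquoise2 have disabled the wild-type protein? Both constructs carry the same insertion, and the mutant evidently signals with it, so that is unlikely. An agonist response would confirm it if we later study receptor signalling.

We can therefore conclude that R183Q raises basal ERK phosphorylation about threefold in these starved cells, consistent with constitutive activity, and that protein dose does not explain it. The exact size applies to this CMV-driven system and may differ at endogenous expression.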